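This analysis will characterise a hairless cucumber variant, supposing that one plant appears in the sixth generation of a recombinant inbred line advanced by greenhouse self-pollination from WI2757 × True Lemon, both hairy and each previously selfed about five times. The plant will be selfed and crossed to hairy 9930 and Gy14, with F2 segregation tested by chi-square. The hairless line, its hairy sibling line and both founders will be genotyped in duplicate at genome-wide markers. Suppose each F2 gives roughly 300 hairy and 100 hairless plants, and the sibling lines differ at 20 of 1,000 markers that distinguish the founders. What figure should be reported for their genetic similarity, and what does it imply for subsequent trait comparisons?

Similarity will be reported as 98% at founder-polymorphic markers (980 of 1,000), supporting treatment of the siblings as near-isogenic lines. This is not overall sequence identity, which will be much higher because sites shared by the founders were excluded. The 2% difference fits the roughly 3% residual heterozygosity expected by the sixth generation, and the 3:1 ratios indicate a single recessive locus.

Trait comparisons will therefore have a closely matched background. The 20 differing markers probably represent a few segments totalling roughly 2% of the genome, which could still affect individual traits. Any additional difference will be provisionally attributed to the hairless locus and confirmed by cosegregation with hairlessness in the F2.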